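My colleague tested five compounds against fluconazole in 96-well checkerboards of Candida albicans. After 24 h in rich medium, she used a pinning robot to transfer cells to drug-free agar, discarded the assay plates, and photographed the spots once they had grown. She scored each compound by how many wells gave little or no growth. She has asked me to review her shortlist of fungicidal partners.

Repeat the checkerboards with 72 h of drug exposure before transferring any cells. A faint or blank spot after one day shows only that few viable cells were on the pin. Survivors left in the well may still multiply. Fluconazole with cyclosporin A can behave this way, so a temporary effect and a lasting one may produce identical photographs. Incubating the agar longer cannot reveal what would have happened in the wells.

She should prepare duplicate plates, one for each transfer time. At 24 and 72 h, she should resuspend the wells, spot 2 µl on drug-free agar and allow 24–48 h for recovery. The later transfer determines the shortlist. Because regrowth is documented under few conditions, the pair also checks whether it occurs in hers.

One cell in 2 µl corresponds to 500 CFU/ml, so the final order needs proper counts. For promising wells, she should plate 100 µl of washed cells, plus dilutions, and rank by the log₁₀ drop from the inoculum to 72 h. Three logs counts as fungicidal, and compounds below detection remain tied.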